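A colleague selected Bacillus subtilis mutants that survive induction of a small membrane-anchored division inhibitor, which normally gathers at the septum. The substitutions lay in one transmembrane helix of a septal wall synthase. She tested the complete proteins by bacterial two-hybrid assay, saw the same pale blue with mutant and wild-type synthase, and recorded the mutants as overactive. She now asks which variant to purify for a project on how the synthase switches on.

Calling these variants overactive could waste the project on ordinary enzymes that no longer recruit the inhibitor. Full-length two-hybrid colour can survive that loss, although how often is unknown. Before purifying anything, she should put each substitution at the native locus and image fluorescent inhibitor with a division marker, checking that the fusion is intact and similarly abundant. She should then repeat the two-hybrid assay using only an inhibitor segment that reaches the septum by itself. Rings lacking inhibitor, weaker segment binding and normal uninduced cell length indicate impaired recruitment. Persistent recruitment or short cells would justify investigating activation.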